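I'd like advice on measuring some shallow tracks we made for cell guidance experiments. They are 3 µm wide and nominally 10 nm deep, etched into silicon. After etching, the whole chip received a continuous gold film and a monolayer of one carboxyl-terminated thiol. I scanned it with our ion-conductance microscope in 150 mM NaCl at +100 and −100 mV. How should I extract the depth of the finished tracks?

You can read the depth directly from the images. Ion-conductance steps become misleading when the upper and lower surfaces differ in charge, because the pipette then stands off from them by different amounts, and averaging polarities does not remove the error. Your ridges and floors carry the same monolayer on the same gold. Their standoffs cancel at either bias, so no charge correction is needed.

1. Level each image using only the ridge tops, so that flattening does not distort the tracks.
2. Select flat areas of ridge and floor, staying several pipette radii away from the walls.
3. Plot their height histogram and take the separation of the two peaks as the depth.
4. Compare the two biases, which should agree within scan-to-scan noise. You can then average them as ordinary repeats.
5. Repeat at several positions on the chip, and report the mean, spread and imaging settings.

Make sure the vertical calibration is current, since any scale error passes straight into the depth.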